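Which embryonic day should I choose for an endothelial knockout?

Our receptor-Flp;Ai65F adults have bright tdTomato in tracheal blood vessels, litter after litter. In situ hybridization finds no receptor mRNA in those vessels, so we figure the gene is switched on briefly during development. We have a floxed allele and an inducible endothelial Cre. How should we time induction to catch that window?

First establish that there is a window. Ai65F can label tracheal vessels reproducibly without any Flp, so yours are probably background. Label without adult transcript fits that explanation as well as it fits embryonic expression.

Image tracheas from reporter-only mice, matching reporter copies, staining and exposure. The pattern is not widely documented, and another organ cannot substitute for this check. If their vessels are similarly red, your images give no reason for the knockout. If they are clean, look for the transcript in staged embryos and schedule induction ahead of its onset.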